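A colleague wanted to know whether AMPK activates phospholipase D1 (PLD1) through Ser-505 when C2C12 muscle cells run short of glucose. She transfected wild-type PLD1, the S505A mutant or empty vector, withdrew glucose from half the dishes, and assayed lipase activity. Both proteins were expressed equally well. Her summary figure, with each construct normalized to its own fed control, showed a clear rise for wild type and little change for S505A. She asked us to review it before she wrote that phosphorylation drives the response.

The figure cannot yet support that claim, because normalization hides whether the mutant works at all. S505A reportedly abolishes basal PLD1 activity, and a dead enzyme ignores every stimulus. The informative mutant is S505Q, since glutamine prevents phosphorylation at this position while preserving resting activity.

The evidence for the alanine failure is thin, so she should check her raw values from fed cells. At matched expression, she should calculate (M − V)/(W − V), where M, W and V are the mutant, wild-type and vector activities. Subtracting V removes the cells' own lipase activity. A value near zero disqualifies S505A. She should then build S505Q and confirm that its value is near one, within replicate variation, before looking at starved cells.

The revised figure should show absolute activities beside fold changes. A normal baseline with a lost rise supports her claim, provided AMPK is still activated and phosphorylation of the mutant falls. For any untested serine, she should make both substitutions at the start and let basal activity decide between them.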